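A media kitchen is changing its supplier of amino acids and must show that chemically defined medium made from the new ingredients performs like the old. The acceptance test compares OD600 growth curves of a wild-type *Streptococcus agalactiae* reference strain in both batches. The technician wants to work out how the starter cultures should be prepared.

Grow starters in Todd Hewitt, wash twice, and introduce defined medium only at the test itself. The reason is that OD counts all genotypes together. A mutant growing a fraction s faster multiplies its ratio to wild type by 2^(sg) over g wild-type doublings, so keep g small. Defined medium can favor mutants of the fatty acid synthesis repressor FabT, making them substantial within one to three overnights. Growth from OD 0.05 to 0.8 costs four doublings, while prior adaptation can add ten or more. Because evidence across strains and recipes is thin, sequence *fabT* from your starting and final populations.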